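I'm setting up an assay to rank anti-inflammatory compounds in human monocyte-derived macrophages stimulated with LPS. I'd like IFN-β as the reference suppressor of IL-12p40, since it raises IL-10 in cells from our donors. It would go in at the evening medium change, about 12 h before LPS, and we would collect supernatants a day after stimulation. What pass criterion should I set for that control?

A cutoff chosen now could reject good plates, because your reference might increase p40. In mouse macrophages infected with M. tuberculosis, IFN-β lowers p40 and TNF-α when given around infection but raises them when given 8–12 h ahead. Extra IL-10 accompanies both outcomes. Support for this reversal is slim, and human cells given LPS need their own test.

Dose separate wells 12, 8, 4, 2 and 0 h before a common LPS addition. Apply one washout policy throughout and harvest together. Assay p40, TNF-α, IL-10 and IL-1β, then divide each concentration by that donor's matched LPS-only value. Repeat with independent donors. Call it a reversal only if the p40 ratio is below one at 0 h and above one at longer leads in the same run.

Adopt a schedule that consistently suppresses, and derive your cutoff from the spread of its ratios. If you add a receptor-deletion control, validate it separately, since losing endogenous interferon signaling can also lower p40.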